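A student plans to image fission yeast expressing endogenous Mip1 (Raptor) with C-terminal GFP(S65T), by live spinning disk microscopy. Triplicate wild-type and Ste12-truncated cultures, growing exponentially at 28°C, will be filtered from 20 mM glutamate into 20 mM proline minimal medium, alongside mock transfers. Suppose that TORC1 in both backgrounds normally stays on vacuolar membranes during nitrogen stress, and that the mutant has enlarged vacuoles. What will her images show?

Let's draw a cell and put Mip1 where the premise puts TORC1, on the cytoplasmic face of the vacuoles. A confocal slice through a labelled sphere gives a ring, so we expect many small rings in wild type and fewer, larger ones in the mutant. Now suppose her images mislead us even though the mock transfers look fine. What could those controls miss?

First, every culture carries the tag. If GFP weakened Mip1's association with the complex or membrane only during stress, we could see dispersal in proline and mistake it for normal regulation. But Mip1 is essential, so healthy growth with the only copy tagged shows substantial function, and rims in glutamate would show correct targeting. We would need a large, stress-specific anchoring defect, and nothing here suggests one. Checking that tagged wild-type cells still divide at a reduced size in proline would cover the stress response.

Second, GFP(S65T) dims in acid, so could we mistake quenching for departure? Our fluorophore faces the cytosol, away from the acidic lumen. Erasing the rims would require a substantial fall in cytosolic pH, towards 6 or below, which is unlikely when we change the nitrogen source and keep supplying glucose. Mild dimming would also affect rim and cytosol together, preserving the pattern.

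So we expect Mip1-GFP to outline vacuoles in both strains, after both mock and proline transfers, with no wholesale release into the cytoplasm. The signal will probably be modest at endogenous expression. Wild type should show numerous small rings, with the smallest looking like puncta, while the Ste12 mutant should show conspicuously larger rings with dark interiors. Vacuole size may shift somewhat with stress, but the label should follow the membrane. Those persistent rings tell us where TORC1 is, even while its activity may be falling.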